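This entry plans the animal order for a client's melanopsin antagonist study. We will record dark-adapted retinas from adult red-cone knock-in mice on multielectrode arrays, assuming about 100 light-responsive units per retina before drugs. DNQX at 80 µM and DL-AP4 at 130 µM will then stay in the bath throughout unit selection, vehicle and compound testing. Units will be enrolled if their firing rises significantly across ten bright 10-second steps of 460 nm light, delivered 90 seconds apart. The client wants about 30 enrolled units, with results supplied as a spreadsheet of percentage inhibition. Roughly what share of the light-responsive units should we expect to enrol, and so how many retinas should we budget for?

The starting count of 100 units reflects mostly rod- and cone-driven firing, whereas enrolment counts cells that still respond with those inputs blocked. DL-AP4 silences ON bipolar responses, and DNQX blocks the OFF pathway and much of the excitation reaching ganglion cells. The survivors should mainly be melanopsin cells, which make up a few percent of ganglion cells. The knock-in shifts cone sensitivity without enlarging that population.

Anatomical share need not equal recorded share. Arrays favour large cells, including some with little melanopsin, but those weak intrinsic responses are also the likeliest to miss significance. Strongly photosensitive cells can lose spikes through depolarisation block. When the blockers wash in, each cell loses its bipolar excitation, and melanopsin current must raise firing unaided. Which cells can manage that ten times over? Probably mainly the strongly expressing M1 minority, less any that fall silent in bright light. Recording extra large cells offers little compensation if their intrinsic responses stay below threshold. Both losses thus push enrolment below the roughly 5% that contain melanopsin. The excluded cells would offer no usable response during compound testing, so the selection rule is still right.

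No calculation from the stated facts fixes the remaining share. Going by the few experimental measurements available, it tends to be about two units per hundred, or slightly fewer, which implies 15 to 20 retinas for 30 units. Experience is not uniform across labs, and this rate may not transfer exactly.

Expect roughly 2% to enrol and budget about 18 retinas, or nine mice using both eyes, keeping the design as planned. Tally enrolment after the first two mice, since a lower local yield would mean extending the order.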